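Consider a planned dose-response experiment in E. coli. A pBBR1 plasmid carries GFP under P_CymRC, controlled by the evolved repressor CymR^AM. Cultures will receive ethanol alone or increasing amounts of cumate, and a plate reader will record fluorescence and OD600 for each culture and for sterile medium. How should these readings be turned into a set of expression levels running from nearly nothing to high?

Each reading contains a contribution from the medium, and the remaining fluorescence scales with cell density. Expression at dose c is therefore

E(c) = (fluorescence − blank fluorescence)/(OD600 − blank OD600).

Write this as E(c) = A + L + I(c), where A is autofluorescence, L is uninduced expression and I(c) is the induced increment. Subtracting the ethanol culture leaves I(c), which makes the curve start at zero while the cells still contain L. No choice of dose removes that floor. Intermediate settings also require I(c) to rise gradually.

The evolved repressor's substitutions, S110G and A171V, work against both requirements. They raise L and together make the response strong at low doses. Restoring serine 110 and alanine 171, with P_CymRC and the codon-optimized gene retained, widens the response. It also brings L below that of even the canonical circuit, though not to zero.

Build that revertant and measure E(c) beside the evolved circuit in triplicate, at zero and 2.5 to 200 µM cumate with equal ethanol, after 24 hours at 37°C in LB (0.5% NaCl). Blot for GFP if fluorescence approaches A. If the revertant is tighter and reaches the output you need, choose your doses from its curve.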